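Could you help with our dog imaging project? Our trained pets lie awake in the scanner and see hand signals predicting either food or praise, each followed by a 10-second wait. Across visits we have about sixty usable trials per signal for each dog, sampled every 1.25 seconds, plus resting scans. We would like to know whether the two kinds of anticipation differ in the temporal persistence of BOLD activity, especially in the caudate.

Short, event-locked BOLD pieces generally yield a higher scaling exponent once joined than the run they came from, often approaching that of segmented rest. A rise over the full run would therefore tell you little about anticipation. Plan around comparisons in which both sides have been cut.

1. Take eight volumes from every signal onset and concatenate them chronologically, using equal trial counts for food and praise.
2. Divide rest into eight-volume pieces, shuffle those, and keep the same number.
3. Integrate each demeaned series, detrend it quadratically in windows of length s, and compute the root-mean-square residual F(s).
4. Average F(s) across dogs for each region and condition. Fit F(s) ∝ s^H over small scales where all the log-log curves are linear.
5. Compare food, praise and the resting reference in the caudate, then in other regions individually. Pooling regions can conceal a difference.

Support for the upward shift is narrow and comes from humans, so check it in your dogs, including a refit of the uncut runs over those scales. Interpret any food-praise difference as short-scale structure only.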